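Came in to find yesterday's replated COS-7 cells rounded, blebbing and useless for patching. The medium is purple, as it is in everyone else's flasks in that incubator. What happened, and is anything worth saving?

The incubator has almost certainly lost its CO2, turning everyone's bicarbonate-buffered medium alkaline. Yesterday's replated cells aren't worth patching, but attached stock cultures may recover.

1. Tell the others and move the flasks to a working incubator.
2. Check for an empty cylinder, then a closed valve, loose tubing or badly shut door. If the display still reads 5%, suspect the sensor and measure the CO2 independently.
3. Give attached cultures fresh, warm medium, ideally CO2-equilibrated. Keep those that spread out by tomorrow, and passage them once before recording.
4. If most cells are floating or stay rounded, thaw a vial or borrow a healthy flask. Repeat any transfections.

Before trusting the incubator again, leave a dish of fresh medium inside for a few hours and check that it stays red-orange.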